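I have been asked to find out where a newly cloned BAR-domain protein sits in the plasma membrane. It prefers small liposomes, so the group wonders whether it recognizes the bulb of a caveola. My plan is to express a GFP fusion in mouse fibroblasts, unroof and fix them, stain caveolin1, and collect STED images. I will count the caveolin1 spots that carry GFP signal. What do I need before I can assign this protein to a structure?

A curvature sensor might prefer only some caveolae, so I would happily believe a low count. That is my danger. On fibroblast sheets, tagged EHBP1 overlaps roughly one caveola in five and really does sit at highly curved ones. But an overexpressed dynamin2 mutant can score almost the same while being faint or absent at caveolae and bright at clathrin sites. My percentage could not tell me which kind of protein I have.

So I will add a clathrin channel, using Thermo Fisher's heavy chain antibody MA1-065 at 1:2000. That shows me whether the fusion collects at clathrin sites, although I have no evidence that it makes the caveolar count more accurate.

The comparison is where my effort should go. I will outline caveolae individually in several cells and keep several hundred that lie well away from clathrin, starting with a gap of 150 nm from edge to edge. Then I will place outlines of the same size on membrane without caveolae, equally distant from clathrin. Both sets get the same rule for calling GFP present. The empty patches tell me how often I would hit this protein by luck.

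If the caveolae clearly beat the patches, neither luck nor adjacent clathrin explains the difference. If they do not, I will write that I detected no association away from clathrin, and leave any overlap beside clathrin undecided.

A positive result would still concern an overexpressed fusion. I would next stain the native protein and align STED images with platinum replica electron micrographs of the same sheets, where caveolae are recognizable by shape. That means making replicas and registering images, and brief or sparse binding could still escape me.

I will order the clathrin antibody today, and the protein stays unassigned until native staining and the replicas support a location.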